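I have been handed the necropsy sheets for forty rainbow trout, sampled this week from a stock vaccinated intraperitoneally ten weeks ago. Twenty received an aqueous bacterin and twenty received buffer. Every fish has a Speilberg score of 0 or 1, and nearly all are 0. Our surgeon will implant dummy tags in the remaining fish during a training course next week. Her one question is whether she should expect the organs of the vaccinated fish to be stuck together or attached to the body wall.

A Speilberg score is mainly a measure of adhesions, with pigment counting only at grades 5 and 6. That causes trouble when low scores are offered as proof that a vaccine has few side effects. Trout given an aqueous bacterin can have pigmented fat with no adhesions, and the score also overlooks abdominal fluid and microscopic fibrin. For a safety claim, I would need each of those assessed separately.

What am I being asked, though? The surgeon wants to know whether organs are stuck together. That is exactly what was graded, in the same stock and close to the date of surgery. A pigment grade or a fibrin stain could not change the answer, so the existing sheets will do.

I will tabulate the grades by group, give the number with any adhesion out of twenty, and compare the groups with a rank test. Since no fish exceeds grade 1, I will tell her that adhesions were absent or minimal at ten weeks and that she can expect the organs to move freely in most fish.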